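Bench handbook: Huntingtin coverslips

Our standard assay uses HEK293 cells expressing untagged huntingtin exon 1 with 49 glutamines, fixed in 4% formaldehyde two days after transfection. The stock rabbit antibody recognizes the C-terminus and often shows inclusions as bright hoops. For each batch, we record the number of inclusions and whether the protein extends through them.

One clone can leave an inclusion's center dark while another stains it, so hoops alone cannot establish structure.

1. Add a mouse proline-repeat antibody alongside the stock antibody, because it can label interiors.
2. Withhold retrieval to preserve epitope differences, and stain untransfected cells to reveal background.
3. Count inclusions from either channel, since each antibody may miss some.
4. Overlay intensity traces through the centers. A filled hoop suggests differing epitope availability and argues against blocked entry.
5. If hoops stay dark, test more clones, because one failure proves little.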